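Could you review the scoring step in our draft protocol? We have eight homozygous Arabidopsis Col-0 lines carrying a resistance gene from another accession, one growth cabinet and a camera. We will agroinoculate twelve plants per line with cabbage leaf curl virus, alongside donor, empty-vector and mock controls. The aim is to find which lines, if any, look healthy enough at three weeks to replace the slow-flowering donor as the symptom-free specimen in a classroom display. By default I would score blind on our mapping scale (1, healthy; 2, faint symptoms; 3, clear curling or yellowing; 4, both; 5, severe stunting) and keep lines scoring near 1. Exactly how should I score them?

The score records how a plant looks three weeks after inoculation. A plant could earn a 1 because it restricts the virus, because it carries the virus without symptoms, or because the inoculation failed.

The first two explanations would need separating in a study of resistance mechanism. Here the aim is a specimen that looks healthy in a display, and either kind of plant serves, so measuring viral DNA would not change the choice. Symptoms that are merely delayed matter little for the same reason, since three weeks is the stated age at which the plants must look well.

Failed inoculation would matter, because a susceptible line chosen by accident would become diseased next time. However, the inoculated empty-vector Col-0 plants show whether the procedure worked, and twelve plants per line make chance escape an implausible explanation for a healthy set. Even if only half of the inoculations took, the probability of all twelve escaping independently would be about one in four thousand.

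The opposite error is rejecting a good line because wounding, cabinet conditions or accession differences resemble disease. The mock plants show the effects of handling and growth conditions, and the donor shows the appearance to be matched. A line that is yellow or stunted because of its insertion would make a poor specimen anyway, so a high score still gives the right decision. Finally, the scale is coarse and its steps are unequal, but that mainly affects ranking among diseased plants, all of which will be rejected. The distinction needed is between healthy and visibly affected, which the scale makes directly, with blinding to limit wishful scoring.

There is little risk of choosing the wrong line with the protocol as drafted. Score each plant blind at three weeks on the existing 1 to 5 scale, and keep the lines that score near 1, like the donor, while the susceptible controls show clear disease.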